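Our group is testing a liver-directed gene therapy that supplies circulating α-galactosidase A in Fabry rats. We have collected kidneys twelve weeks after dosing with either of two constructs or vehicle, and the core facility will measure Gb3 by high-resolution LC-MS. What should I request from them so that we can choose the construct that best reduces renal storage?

Ask for individual species, including those with one and two extra ceramide hydroxyls. In Fabry mouse kidney, these forms barely respond to infused enzyme, leaving a constant background that makes different treatments yield similar totals. That pattern cannot be assumed for rats or gene therapy, so build in a check.

Have the facility define its list from pooled vehicle and treated extracts, spanning approximately C16 to C26 and unsaturated chains. Protonated ions over m/z 750–1600 at 2 ppm tolerance are suitable. Each hydroxyl adds 15.9949 Da. If they use sodium adducts, potassium adducts can mimic that shift within 0.021 Da.

Assign classes before comparing groups, correct for internal standard and protein, and calculate three class sums per rat. Then examine 100 × treated/vehicle for each.

If the hydroxylated classes are substantial and unchanged, choose between constructs on the non-hydroxylated geometric mean ratio and its confidence interval. If they are absent, the total suffices. If a construct lowers them, that is a finding worth weighing in your choice. Report every class alongside the total.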